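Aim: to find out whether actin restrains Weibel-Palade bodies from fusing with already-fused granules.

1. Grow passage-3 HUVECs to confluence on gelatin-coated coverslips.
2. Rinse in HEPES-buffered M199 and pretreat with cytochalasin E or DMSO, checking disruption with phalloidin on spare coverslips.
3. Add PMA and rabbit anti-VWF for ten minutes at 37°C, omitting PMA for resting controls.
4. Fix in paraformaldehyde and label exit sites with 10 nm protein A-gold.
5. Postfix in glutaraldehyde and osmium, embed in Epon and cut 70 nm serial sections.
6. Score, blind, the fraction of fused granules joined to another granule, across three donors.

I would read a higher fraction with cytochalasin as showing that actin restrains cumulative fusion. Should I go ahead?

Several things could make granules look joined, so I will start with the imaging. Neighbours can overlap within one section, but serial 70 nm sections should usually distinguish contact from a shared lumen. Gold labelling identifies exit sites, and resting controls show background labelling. I am less sure that the labelling leaves secretion undisturbed. The antibody is added with PMA, so it can tether VWF as it emerges. Would it do the same thing in both arms? An actomyosin coat normally helps squeeze VWF out, and a tether that an intact granule overcomes might block one that has lost its coat. No stimulated arm lacks antibody, so I could not tell that apart from an effect of the drug alone.

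That is as far as principle takes me. What actually happens has been measured in experiments, and only in a narrow range of conditions. Actin disruption keeps fused granules open for minutes yet does not by itself increase joining. Add anti-VWF to the medium as well and joining rises severalfold, possibly because retained cargo delays membrane retrieval. Antibody with vehicle looks nearly normal, so that control would falsely reassure me, and all three donors could share the artefact.

I would not go ahead as written. I would include a cytochalasin and DMSO pair stimulated without anti-VWF, label their external VWF after fixation without permeabilization, and base any claim about actin on that pair.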